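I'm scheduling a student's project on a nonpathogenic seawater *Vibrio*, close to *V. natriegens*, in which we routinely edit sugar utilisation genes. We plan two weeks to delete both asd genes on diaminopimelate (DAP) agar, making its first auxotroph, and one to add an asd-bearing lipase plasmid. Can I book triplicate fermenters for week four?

Editing efficiency would be most people's worry, but you already edit this isolate routinely. The booking really rests on an interval when the cells must live on something delivered from outside. Barriers differ between materials, and an agent that cannot pass one achieves nothing even with extra time. Spectroscopists can soak fungal threads in a signal-enhancing radical to no effect, probably because it fails to penetrate the wall without grinding.

Your agent is DAP and your barrier is the envelope. In *V. natriegens*, DAP feeding seems unable to replace synthesis, perhaps because uptake is poor. That is only grounds for suspicion in your isolate, but if it behaves alike, you would have no strain by week four. An easy first deletion wouldn't reassure me, since the other gene still supplies DAP.

Reorder the work so that the lipase plasmid goes in before the last deletion. Its asd should be constitutive and free of the homology arms and any guide target. Edit that strain on ordinary salted medium, selecting for both plasmids, beside an empty-vector strain on DAP. Mutants from the first alone would point to failed rescue. Confirm the fermenters once PCR and sequencing show that both chromosomal copies are gone.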